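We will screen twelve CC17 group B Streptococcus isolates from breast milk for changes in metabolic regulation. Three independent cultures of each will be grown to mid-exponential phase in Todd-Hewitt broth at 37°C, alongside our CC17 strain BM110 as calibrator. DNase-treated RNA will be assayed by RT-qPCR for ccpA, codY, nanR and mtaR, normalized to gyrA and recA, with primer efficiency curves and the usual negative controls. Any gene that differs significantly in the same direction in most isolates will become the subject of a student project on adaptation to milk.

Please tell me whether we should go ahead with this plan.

The measurement itself looks sound. Harvesting at mid-exponential phase limits growth-stage effects, two reference genes make a normalization artifact less likely, and primer mismatches should be rare within a lineage as tight as CC17. Todd-Hewitt broth could hide responses that appear only in milk, but it is a reasonable place to look for stable, inherited changes.

My concern is the rule for choosing a gene. All twelve isolates are compared with BM110, which is separated from them by much more than milk. It has its own sublineage, mobile elements and history of laboratory passage. If any of these has left it expressing codY at twice the usual CC17 level, twelve perfectly ordinary isolates will all appear to have halved their expression. That would look like twelve independent confirmations, although it is one observation about BM110. Replicate cultures would only make the misleading difference more significant.

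I cannot tell whether BM110 is unusual for any of these four genes. However, a consistent shift across most isolates is exactly what an unusual calibrator would produce, so the rule favors this artifact, and a student could spend months pursuing it. Calibrating to the mean of the milk isolates would not help, since it would also erase any real change they share.

I would go ahead only after adding about six CC17 isolates from other sources, such as vaginal carriage, unrelated to the milk donors and as close as possible in collection period and passage history. Grow and assay them in the same batches, keeping BM110 as the calibrator. Then assign a gene to the student only if it differs between the milk and non-milk groups, with each isolate counted as one observation.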